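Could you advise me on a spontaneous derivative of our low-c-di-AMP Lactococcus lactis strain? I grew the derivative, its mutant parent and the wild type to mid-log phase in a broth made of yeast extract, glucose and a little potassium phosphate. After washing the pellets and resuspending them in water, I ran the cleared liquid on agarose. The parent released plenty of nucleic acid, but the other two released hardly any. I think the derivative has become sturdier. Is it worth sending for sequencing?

Most people would repeat the test from fresh colonies and then sequence the derivative alongside its parent, and that is the right plan for you.

A faint lane can mislead when cells come straight from glucose-M17, heart infusion or broth with added NaCl. Such growth can protect a low-c-di-AMP strain through the washes and into the water, so an unchanged mutant may look cured. Your recipe is glucose-yeast extract with no added NaCl, which exposes the weakness. The parent's strong signal confirms that your conditions let fragile cells break.

1. Purify the derivative by restreaking, and freeze a stock. Glucose-M17 is fine for this housekeeping.
2. Retest a few colonies in your present assay broth, with both reference strains, harvesting equal volumes at an OD600 near 0.5.
3. Sequence the derivative and parent, looking first for reversion of the original mutation and then for changes elsewhere.
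4. Test any candidate change by rebuilding it in the parent.

For now, describe the derivative as more resistant to lysis in water. Two faint lanes cannot establish that it fully matches the wild type.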